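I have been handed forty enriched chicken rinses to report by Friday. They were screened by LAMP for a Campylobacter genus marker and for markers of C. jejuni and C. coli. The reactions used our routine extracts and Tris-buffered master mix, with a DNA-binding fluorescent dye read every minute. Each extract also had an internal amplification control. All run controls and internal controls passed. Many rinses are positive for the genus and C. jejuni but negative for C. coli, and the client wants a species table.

A positive genus marker beside a negative second target makes me pause. Could the C. coli reactions have made product that nobody saw?

That happens when LAMP is read with a pH indicator. Xylenol orange, for instance, only goes yellow once the reaction has fallen from about pH 8.5 to below 6.7. A slow primer set in a food extract can make DNA without making enough acid, even though it performs well on purified DNA and its neighbours change colour normally. With that readout, I would want each target validated in spiked rinse, and I would confirm negatives for any weak or unvalidated target by qPCR or buffered LAMP.

But these reactions were already buffered, and the dye reports DNA directly. The signal never depended on a fall in pH, so there is no missed colour change to look for. I can score the run in the ordinary way.

1. I will record that the positive controls amplified within their time windows and that the blanks stayed flat, since every call rests on that.
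2. I will record the passing internal control for each extract, which argues against substantial inhibition.
3. I will call a target detected where its curve crosses our established threshold before the cutoff time and meets our usual acceptance criteria.
4. I will call it not detected where the curve stays at baseline. Any ambiguous curve gets the repeat that our procedure already requires.
5. I will check that each species call agrees with the genus result, then fill in the table and state the portion tested and the assay's detection limit.

The rinses in question go down as C. jejuni detected and C. coli not detected, which is an ordinary finding in poultry. They need no gels or extra spiking work, and the table can go out on Friday.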